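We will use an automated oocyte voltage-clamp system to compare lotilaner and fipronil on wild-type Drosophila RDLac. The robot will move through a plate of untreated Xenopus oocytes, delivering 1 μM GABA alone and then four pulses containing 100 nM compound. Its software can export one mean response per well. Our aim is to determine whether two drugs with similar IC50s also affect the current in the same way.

We will export individual sweeps, because a well mean would conceal the main difference. At these concentrations, lotilaner increases the initial peak by approximately 30% on average and inhibits from the second, whereas fipronil inhibits from the start.

The script will hold cells at −80 mV and deliver five 30-second baseline pulses at one-minute intervals. Cells with unstable or barely measurable final responses will be excluded. Compound will first reach each cell together with GABA. Peaks and 30-second currents will be expressed as percentages of their fifth-pulse baseline values.

The primary outcomes will be the first and second drug peaks, each averaged separately over about ten cells per compound to allow for wide variation. Additional wells will receive 100 nM inactive lotilaner enantiomer of known chiral purity. A valid run requires immediate fipronil inhibition and an enantiomer mean within about 10% of baseline.

Preincubation IC50s will come from separate cells. If lotilaner's first peak exceeds the enantiomer control and later peaks fall, we will conclude that onset differs, even if the IC50s match.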